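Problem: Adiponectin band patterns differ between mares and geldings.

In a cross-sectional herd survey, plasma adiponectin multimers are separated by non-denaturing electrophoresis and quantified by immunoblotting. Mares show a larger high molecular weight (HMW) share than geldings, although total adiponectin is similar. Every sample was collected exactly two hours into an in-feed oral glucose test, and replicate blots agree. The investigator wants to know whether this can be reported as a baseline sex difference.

Likely cause: The glucose meal may have created or enlarged the difference. It commonly increases circulating HMW adiponectin by a fifth to a half while the total changes little, so the HMW share climbs too. An accurate blot will reflect that change. Identical timing does not protect the comparison, because mares tend to rise more than geldings. Ponies and lighter animals also tend to rise more.

Remedy: Repeat the blots on plasma taken immediately before the meal, with hay and concentrates withheld for three hours or longer. Obtain both HMW and total values from that sample. If none was saved, bleed the herd at rest on a separate day. Waiting a few extra hours after testing is unreliable, as the duration of the rise is unknown.

Check: Run same-day pairs in adjacent lanes, subtract each pre-meal value from its two-hour partner, and compare the changes between sexes.

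Avoid: A single correction factor cannot recover resting values, and adjusting for insulin or glucose responses is unlikely to help. Without resting plasma, describe the finding only as a post-test difference.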